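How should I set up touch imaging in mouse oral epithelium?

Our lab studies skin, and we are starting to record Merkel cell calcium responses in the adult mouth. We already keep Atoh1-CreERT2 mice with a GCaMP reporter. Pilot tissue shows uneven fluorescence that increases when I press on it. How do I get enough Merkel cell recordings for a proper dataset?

Most people would raise the tamoxifen dose and measure everything that lights up. That is unlikely to help. In oral tissue, this line can mark mainly non-Merkel cells, possibly keratinocytes descended from Atoh1-expressing progenitors, and extra induction would probably label more of them too. Because non-Merkel cells also respond to pressure, brightening cannot identify a Merkel cell.

I would cross VGLUT3-Cre to GCaMP6f instead. Before collecting data, stain each oral region for GFP and keratin 8 (K8), and calculate two ratios. Specificity is double-positive cells over GFP-positive cells. Coverage is double-positive cells over K8-positive cells. Coverage affects your yield, but specificity determines whether you can name the responding cell type.

Take traces from single cell bodies roughly 9–12 µm wide, avoiding labeled nerve fibers. In gingiva, accept only cells in clusters, since scattered ones are usually K8-negative.

Stain your existing cross as well. Few alleles and dosing schedules have been examined in the mouth, and yours remains usable if its label proves specific.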